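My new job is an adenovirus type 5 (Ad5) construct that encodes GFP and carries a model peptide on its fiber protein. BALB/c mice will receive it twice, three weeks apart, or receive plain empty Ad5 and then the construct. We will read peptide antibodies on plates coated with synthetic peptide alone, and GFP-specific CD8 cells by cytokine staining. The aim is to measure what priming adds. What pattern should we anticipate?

Capsid antibodies swamping the ELISA would be the standard fear, but there is no capsid on these plates.

The less obvious matter is that the reference animals are pre-exposed to the scaffold on which the antigen later arrives. Memory of a scaffold changes how the next dose is handled. It needn't treat everything in that dose alike, because some antigens arrive ready-made while others have to be produced inside cells.

GFP has to be produced. In mice, earlier Ad5 usually weakens or wipes out antibody and CD8 responses to encoded antigens, so I expect the reference group's CD8 counts to be depressed and the prime to look too good. The peptide rides on the fiber, and antibodies to such epitopes can be preserved or even enhanced after vector exposure. I couldn't have deduced that; it's simply known to happen. If they are enhanced, the prime will look too poor on that readout. We might then write that priming helps T cells and does little for antibody, when our reference group had created the whole pattern.

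I can't use empty Ad5 as a neutral starting point, or apply one correction to both assays. With results differing from lab to lab, I also have to verify each direction here.

I'll add mice given buffer and then the construct, keeping the second dose, route and dates identical, and name them the primary comparator. Their difference from the twice-vaccinated mice is the total priming effect. Their difference from the empty-first mice is the vector effect, which I'll test two-sidedly, with one confidence interval for mean log peptide titer and another for CD8 responses.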